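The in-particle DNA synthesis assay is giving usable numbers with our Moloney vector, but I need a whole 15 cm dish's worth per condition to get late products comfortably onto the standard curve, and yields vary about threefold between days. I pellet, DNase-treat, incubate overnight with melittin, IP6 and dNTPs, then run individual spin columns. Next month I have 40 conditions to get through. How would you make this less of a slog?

First, try adding 6.7 mM neutralized ATP. Permeabilized MLV makes late products poorly without millimolar ribonucleotides, even with IP6, so this could cut how much vector you need. The gain may depend on your buffer, so compare with and without ATP, starting at 3.3 mM MgCl2.

Then I would make one large, pooled batch of vector and move everything into 96-well plates. Separate preps are the likeliest source of your variation, and you may be losing much of your DNA on the columns.

DNase-treat the pool, pellet once through 20% sucrose, and snap-freeze single-use aliquots. Compare a thawed aliquot with fresh material before committing. If freezing hurts, run all 40 conditions from one fresh harvest.

Use 20 µL reactions from a master mix in a sealed plate under a heated lid. Replace the columns with enough EDTA to chelate the magnesium and 0.2 mg/mL proteinase K for 30 minutes at 55 °C, followed by 10 minutes at 95 °C. Test fivefold and twentyfold dilutions directly in qPCR against a column-purified sample. If the lysate inhibits or dilution costs too much signal, use magnetic SPRI beads and elute in 15 µL, so each qPCR can receive a third of the sample.

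Before the screen, cross a few melittin and IP6 concentrations, around 6 µg/mL and 40 to 80 µM respectively, using a third and a tenth of a dish per well. The melittin optimum depends on how much membrane is present, so it may shift as you scale down.

Include a reference condition and a control without dNTPs on every plate, and normalize to the reference. Ask around for an electronic multichannel pipette, too.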